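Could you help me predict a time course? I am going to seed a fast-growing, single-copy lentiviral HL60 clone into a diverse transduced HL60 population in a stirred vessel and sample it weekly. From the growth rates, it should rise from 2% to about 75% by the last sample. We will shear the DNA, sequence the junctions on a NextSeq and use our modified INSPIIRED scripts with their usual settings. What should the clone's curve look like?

Expect a curve that may flatten too early. If the site passes filtering, as most do, corrected shear lengths should follow it reasonably at 1–10%, yet your final 75% could read as about half. The probable reason is that a large clone uses up the available fragment lengths. Occasionally, the 95% BLAT identity cutoff removes almost all of a real site's reads, in which case you would see hardly any rise.

Here is how I would proceed.

1. Before starting the vessel, mix this clone's DNA into polyclonal DNA at 100%, 75%, 50%, 10%, 1% and 0%, with 250 or 500 ng per library. Add a 25% point, because your curve crosses the 10–50% range, where the best count needs checking.

2. Filter the same alignments at 95%, 80% and no cutoff, for both the controls and the weekly samples. Inspect every site that shoots up. Don't settle for removing the cutoff, which gives only partial recovery in mixtures, more noise and slower runs.

3. Compare with a second pipeline even if those results agree. INSPIIRED can largely miss a site at any cutoff, and your control cannot speak for other clones in the vessel.

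4. If a site is being lost, switch to IS-Seq at mapping-quality threshold 0. It combines BWA alignment, an exact match of the first three genomic bases, an optional 60 bp minimum match and merging within 7 bp. Copy it all, with its library design, because the benefit belongs to the combination.

5. Compute the clone's share of total shear-length counts, raw reads and linker unique molecular identifiers (UMIs). Let the mixtures settle any disagreement. UMIs and reads come much closer at 50–75%, but may still be about ten points low. Prefer UMIs, as reads are vulnerable to uneven PCR.

Plot the counts as separate curves, and take the early values from shear lengths and the final value from UMIs.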